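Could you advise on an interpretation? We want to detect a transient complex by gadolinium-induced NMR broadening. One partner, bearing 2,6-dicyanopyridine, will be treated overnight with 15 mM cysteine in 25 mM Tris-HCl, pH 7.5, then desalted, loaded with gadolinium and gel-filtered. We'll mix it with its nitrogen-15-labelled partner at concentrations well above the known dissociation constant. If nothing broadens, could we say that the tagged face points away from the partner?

Too little complex would be the usual objection, but your concentrations dispose of it.

Your inference also assumes that a probe will assemble from a dilute, charged building block in nearly salt-free solution. Conditions that serve for similar molecules can fail once a charge is introduced, perhaps because repulsion keeps the reactants apart. That explanation hasn't been tested for this tag.

Your charged building block is cysteine, which must condense onto both nitriles to complete the chelator. Your incubation will probably leave most of them untouched, and gel filtration will then remove the unbound gadolinium. You would see sharp peaks even with the tag beside the interface, and could build a model with the protein facing backwards.

This condensation is much slower than related cyanopyridine chemistry implies, and needs both salt and a high aminothiol concentration. Use 0.5 M cysteine and 300 mM NaCl with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP. Adjust to pH 7.5 and allow 30 minutes at 25 °C. Before lowering the salt or loading gadolinium, confirm that the conjugate has gained 208 Da, or 104 Da for each nitrile.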